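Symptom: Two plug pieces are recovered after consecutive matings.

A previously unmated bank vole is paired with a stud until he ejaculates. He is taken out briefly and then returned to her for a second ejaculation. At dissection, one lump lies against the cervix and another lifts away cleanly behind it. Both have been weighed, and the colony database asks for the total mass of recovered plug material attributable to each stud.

Most people would add the two weights and credit the stud with the sum, and that is correct here. Ownership becomes uncertain when a female mates with two different males, because the cervical piece can contain material from both even after a clean break. Individual masses must then be left missing. This female received both ejaculates from the same animal, so everything recovered is his, wherever the break fell. Enter cervical mass plus rear mass, note that it followed two ejaculations, and keep the record in your analysis.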